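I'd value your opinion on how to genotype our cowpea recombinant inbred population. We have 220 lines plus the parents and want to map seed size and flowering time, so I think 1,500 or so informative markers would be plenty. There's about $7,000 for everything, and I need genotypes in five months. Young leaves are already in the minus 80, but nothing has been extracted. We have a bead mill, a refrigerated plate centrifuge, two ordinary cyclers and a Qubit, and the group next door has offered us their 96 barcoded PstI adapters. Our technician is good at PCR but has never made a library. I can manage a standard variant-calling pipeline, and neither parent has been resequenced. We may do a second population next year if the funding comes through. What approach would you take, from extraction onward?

I'd extract in-house and outsource genotyping to DArTseq or a GBS service, since first libraries could eat your five months. Budget roughly $20 to $30 per line, and get quotes and turnaround times now.

Bead-mill about 50 mg of frozen leaf, extract with plate-format CTAB plus RNase, and normalize by Qubit to the provider's specification, typically 50 ng/µl. Test-digest a dozen and submit each parent in triplicate. Call against the IT97K-499-35 reference and impute gaps.

The cowpea mid-density DArTag panel is a cheaper, simpler alternative. It will probably give fewer than 1,500 informative markers, but several hundred will map these traits well.

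The borrowed adapters make sense if quotes are too high or next year's population is funded. Pilot PstI/MspI on 24 samples first, and check that you have the common adapter. A dominant 90 bp peak absent from your water control could be mitochondrial, as in common bean, though that's unconfirmed in cowpea. If you see one, try a 0.5% Triton X-100 wash before lysis to deplete organelles, and 72°C annealing to limit mispriming.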